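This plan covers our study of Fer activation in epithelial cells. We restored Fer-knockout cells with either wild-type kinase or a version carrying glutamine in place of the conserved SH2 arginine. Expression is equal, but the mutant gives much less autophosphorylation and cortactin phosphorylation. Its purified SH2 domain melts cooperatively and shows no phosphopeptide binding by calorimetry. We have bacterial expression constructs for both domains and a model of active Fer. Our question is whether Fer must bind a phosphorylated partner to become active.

The deciding analysis will be an NMR comparison of the two SH2 domains without ligand. In this kinase family, the SH2 domain supports activity by packing against the catalytic domain. The substitution could disturb that surface as well as abolish binding, and a melting curve would miss such a local change.

**Interface definition.** Before viewing spectra, we will list the SH2 residues that touch the catalytic domain in the active model. An autoinhibited conformation may use another surface.

**Measurement.** We will record ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled domains at identical pH, salt, temperature and concentration. With peptide absent from both, differences cannot reflect peptide occupancy. Missing backbone assignments will be obtained with ¹³C/¹⁵N-labelled protein.

**Scoring.** Good peak dispersion will count only as evidence of folding. For each residue we will calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²]. The bulk of barely moving peaks will define the background. We will flag shifts about two standard deviations above it, together with vanished peaks, and map them onto the model.

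**Decision.** Changes confined to the pocket will support a selective binding defect. Changes reaching the interface will make the cell results potentially confounded. We will then screen other pocket substitutions identically, or test whether phosphopeptide stimulates purified wild-type Fer.

**Contact controls.** We will introduce a bulky residue or charge reversal at the interface, verify unchanged peptide affinity and measure activity. SH2 substitutions come first because catalytic-domain changes may impair catalysis directly. Adjacent charges may need reversing together. For a salt bridge, we will attempt rescue by reversing the partner's charge.

**Reporting.** If the interface is perturbed, we will conclude that an intact pocket is needed and appears coupled to the interface, without claiming that this mutant proves binding is required. Shifts can reflect altered charge alone and do not establish a weaker contact in full-length Fer. Precedent for this perturbation is narrow, so we will assume neither outcome.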